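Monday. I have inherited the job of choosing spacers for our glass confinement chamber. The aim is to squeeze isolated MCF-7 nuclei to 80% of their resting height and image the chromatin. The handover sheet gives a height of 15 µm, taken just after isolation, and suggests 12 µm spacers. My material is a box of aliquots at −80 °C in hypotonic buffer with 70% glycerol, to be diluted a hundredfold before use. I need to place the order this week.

The arithmetic works, but that height belongs to nuclei that were never stored. I would like to assume that washing out the glycerol restores them, yet they can stay about a third lower and a quarter narrower. Multiplying 15 µm by 0.67 gives about 10 µm. With 12 µm spacers, the lid might never touch a typical nucleus. I probably need something nearer 8 µm.

That factor is too weakly supported to order from. I will split a new preparation, store half our usual way, and measure at least 20 nuclei from each half on chamber glass in the final buffer. I need calibrated stacks for height, since adhered nuclei sit flatter than their width suggests. For width I will average the long and short axes. I will also recheck the thawed ones at our working delay in case they swell back, and confirm that an old aliquot looks similar.

Then I will order spacers at 0.8 times thawed height, with neighbouring sizes to cover the spread.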